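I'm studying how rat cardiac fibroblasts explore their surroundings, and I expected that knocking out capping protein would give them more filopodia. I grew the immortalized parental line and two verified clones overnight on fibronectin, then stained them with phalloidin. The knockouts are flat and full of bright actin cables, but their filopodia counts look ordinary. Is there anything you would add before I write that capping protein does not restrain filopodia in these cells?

Test less adhesive surfaces before writing that. On fibronectin, knockout fibroblasts can build excess stress fibers and focal adhesions while their ability to make extra filopodia stays hidden. Your cables fit that pattern, although it remains to be tested in cardiac cells.

Seed all three lines sparsely on bare glass, poly-L-lysine and fibronectin (20 µg/mL for one hour). For poly-L-lysine, start with 0.01% for 30 minutes and rinse with water. Hold serum constant, because adsorbed proteins make glass stickier. Pilot 3, 6 and 18 hours, and choose the earliest time when every line has attached and parental spreading is stable.

Fix for 20 minutes in prewarmed 4% paraformaldehyde, pipetting gently to keep loose cells. Stain with phalloidin and for vinculin, then measure filopodia number and length in unsaturated confocal projections.

Work out knockout minus parental values on each surface and compare them. An excess confined to the weak surfaces, together with enlarged adhesions on fibronectin, points to masking. Film those protrusions to exclude retraction fibers, and name the substrate in each claim.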